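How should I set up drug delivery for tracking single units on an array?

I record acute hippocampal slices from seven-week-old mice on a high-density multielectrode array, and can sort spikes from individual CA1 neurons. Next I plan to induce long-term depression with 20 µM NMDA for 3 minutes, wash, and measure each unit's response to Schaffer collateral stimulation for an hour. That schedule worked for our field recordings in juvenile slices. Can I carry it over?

A sorted unit appears in your data only while its neuron can fire. A cell stuck at a depolarized potential inactivates its sodium channels and goes silent, which on an array can resemble profound depression or a sorting failure.

In young adult slices, your dose followed by a plain wash can leave some neurons in that state for good. Probably, NMDA clears too slowly while depolarization keeps magnesium from blocking the channels. Success with juvenile field potentials doesn't rule this out, and keeping only surviving units may favor resistant cells.

Use recording solution with 1.3 mM magnesium and 1 mM ascorbate. Follow the NMDA immediately with 5 minutes of the antagonist APV at 100 µM, from a primed line with the same delay, and then wash. Depression still develops provided APV doesn't arrive early. Give control slices just the APV at the matching time.

These settings are workable rather than optimized, and the failure rate without them is unknown. Count vanished units in both groups, and patch a few cells to check repolarization directly.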